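Dear colleague,

Half an hour in enzymes frees the T cells from a mouse's dura, the brain's outer membrane. Yet cells freed before chemical stimulation reportedly survive worse than those stimulated in intact tissue, possibly because digestion leaves them stressed. I mention it because any living specimen may react to being prepared, and that reaction becomes part of the result.

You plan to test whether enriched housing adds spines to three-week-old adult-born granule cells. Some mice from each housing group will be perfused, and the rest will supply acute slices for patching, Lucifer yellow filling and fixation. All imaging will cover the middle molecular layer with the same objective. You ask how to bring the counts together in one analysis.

Some of your neurons, like those T cells, go through a good deal while alive. Slicing and filling are your digestion, and what may disappear is spines, perhaps by retraction, though nobody has established that. Whichever housing group contributed more filled cells would have its mean dragged down, hiding an effect or creating one.

Please don't expect extra spines because sliced CA1 gains them. Young granule cells can show about 45% fewer than after perfusion, even with splendid fills. The evidence is thin, but the fraction lost appears similar across groups, so ratios travel better than densities. Keep time since slicing, filling duration and fixation constant, and never pool the two sets of counts. Divide enriched by control density within each preparation, then check whether the two ratios agree.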